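**Checking dendritic cell depletion in inflamed lung**

When mice with a CD11c-driven diphtheria toxin receptor (DTR) receive daily toxin during fungal airway allergy, total lung dendritic cell (DC) counts do not fall, even though the toxin works. XCR1+ cDC1s and Mgl2+ (CD301b+) cDC2s decline, while CD64+ inflammatory DCs rise above control levels. Judging by the MHCII+CD11c+ or CD11b+ DC gate alone therefore makes the depletion look like a failure.

These broad gates mislead because they include the CD64+ cells, whose gain offsets the loss of conventional subsets. Why those cells rise is unknown. They could be newly recruited, or some cDC2s could survive, lose Mgl2 and gain CD64. Finding fewer Mgl2+ cells therefore does not prove that all the missing cells died.

**What to do**

1. Stain for XCR1, CD11b, Mgl2 and CD64 alongside MHCII and CD11c. This reveals losses that the broad gates miss. Adding CD26 is a workable way to separate cDC2s from CD26-low inflammatory DCs.
2. Exclude macrophages with markers such as MerTK and Siglec-F. Discarding every CD64+ cell also discards the DCs that rise.
3. Compare with equally challenged, toxin-treated wild-type mice, and show each subset's number and proportion beside the totals.
4. Confirm toxin activity through the loss of cDC1s, plasmacytoid DCs and alveolar macrophages. Expect interstitial macrophages to persist.

Eosinophilia and CD4+ T cell type 2 and type 17 cytokines fall despite the undepleted totals. Neutrophils rise, so do not use them as the type 17 readout. Because several populations change together, this experiment cannot assign effects to one subset. Mgl2-DTR is narrower and lowers type 2 but not type 17 cytokines, though several other lung DC subsets also decline.

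**Where this applies**

The masking occurs in Cd11c.DOG lung at day 12 of repeated Aspergillus fumigatus exposure, after six daily toxin doses of 8 ng/g, a working regimen. It does not occur with two-dose Mgl2-directed depletion in the same model, where total lung DCs fall. Whether it extends to other CD11c-DTR lines, other inflamed or uninflamed tissues, or single doses is not established, so resolve subsets in any CD11c-directed depletion.

**The decision**

If cDC1s and alveolar macrophages persist after CD11c-directed depletion, check the toxin, dosing and genotype. If totals and subsets fall together with no CD64+ gain, there is no such masking. If conventional subsets fall while CD64+ DCs rise, accept that the toxin worked, whatever the totals show, and report both changes.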